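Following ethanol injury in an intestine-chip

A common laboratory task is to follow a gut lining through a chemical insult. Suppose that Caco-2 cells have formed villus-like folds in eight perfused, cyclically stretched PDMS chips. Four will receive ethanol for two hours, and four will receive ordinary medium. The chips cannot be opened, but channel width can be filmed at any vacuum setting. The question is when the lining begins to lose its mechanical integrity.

The informative measurement is how quickly the channel recovers when the vacuum is released. Width under steady vacuum is governed by PDMS and may look identical with or without cells. Recovery, however, can take about half again as long with mature tissue, with a time constant near 1 second against roughly 0.7 for a bare device. The likely reason is that thick epithelium supplies considerable damping despite its low stiffness. Calculations from generic monolayer properties can badly underestimate this contribution, so measure it directly.

1. Apply several vacuum levels and establish that steady strain rises linearly with pressure, as the standard linear solid model requires.
2. Stretch by about 10%, let the width settle, and release sharply. Record ten or more frames per second for at least five seconds, watching focus as the membrane moves vertically.
3. Express width as strain relative to the unstretched channel. After any immediate jump, fit ε(t) = ε_rest + A·exp(−t/τ_c), where ε_rest is the final strain and A is the decaying amplitude. Examine the residuals. The constant τ_c is the retardation time, which applies because the pump controls load.
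4. Repeat before dosing and at intervals afterward, making several releases each time. Follow the control chips for equally long.
5. Treat every chip with trypsin for about an hour, verify cell removal, and record again without altering the pneumatics.
6. Report each τ_c beside that chip's cell-free value.

The interpretation rests on this last comparison, because the cell-free value contains both polymer response and pneumatic delay. Healthy tissue should remain steadily above it. The onset of detectable injury is the first sustained decline toward it that exceeds variation among releases and control chips. Junction imaging provides an independent check. The result describes the assembly and gives no Young's modulus for the tissue.

The evidence is limited, and laboratories do not all find the effect. Test intact against stripped chips on your own apparatus before relying on it. If they agree, investigate tissue maturity and sluggish venting.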